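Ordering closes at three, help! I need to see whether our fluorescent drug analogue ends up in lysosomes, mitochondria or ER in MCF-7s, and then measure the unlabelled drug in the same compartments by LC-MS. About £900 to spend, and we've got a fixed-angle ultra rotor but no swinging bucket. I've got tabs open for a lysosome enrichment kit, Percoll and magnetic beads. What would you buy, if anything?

Buy the Percoll and imaging dyes, and skip the kit and beads. Percoll forms its own gradient in a fixed-angle rotor. The kit targets only one of your compartments and may need a swinging bucket, while beads usually need tagged cells or costly antibodies.

1. Order LysoTracker, MitoTracker and ER-Tracker in colours that avoid your analogue. Live imaging answers the first question without fractionation. Start at about 50 nM, 100 nM and 1 µM respectively for 30 minutes, with single-colour controls.

2. Get the smallest bottle of Percoll, and check that you have suitable rotor tubes and can borrow a Dounce.

3. Spend what remains on an LC-MS internal standard, ideally isotope-labelled drug, and any missing markers. Hexosaminidase and citrate synthase assays are cheap, and you may be able to borrow a calnexin antibody. Check the basket total, as three dyes could take most of the budget. If so, drop ER-Tracker first.

For the fractionation, homogenise in cold 250 mM sucrose with 10 mM HEPES and clear at 1,000 g for 10 minutes. Spin the supernatant in about 20% isotonic Percoll at 35,000 g for 30 to 45 minutes with slow braking, then collect ten to twelve fractions. Lysosomes and mitochondria may overlap, so adjust the Percoll using your markers. Spin out the silica or remove it during extraction before LC-MS, and check recovery with spiked fractions.

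The main risk is drug leaking or redistributing during preparation, particularly if it is a weak base. Work fast, measure drug in every fraction, and include untreated homogenate spiked with drug to reveal binding after lysis.

The fluorophore can also change where the drug goes. As a cross-check, or a fallback if the gradient fails, measure whole-cell unlabelled drug with and without 100 nM bafilomycin A1 pretreatment for an hour. A substantial drop supports lysosomal trapping.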